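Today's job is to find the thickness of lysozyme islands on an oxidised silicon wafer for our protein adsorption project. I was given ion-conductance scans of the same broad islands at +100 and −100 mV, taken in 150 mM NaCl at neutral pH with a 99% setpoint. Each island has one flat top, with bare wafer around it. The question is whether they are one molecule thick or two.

Lysozyme is positive here and silica is negative, so the tip will hover at different distances over them. That error could be as large as a protein molecule. Can I average it away? No, because the hovering distance peaks around neutrality and drops on both sides, leaving a residue in the mean.

What the pair does give me is charge: σ_protein − σ_silica ≈ 5.8 × [h(−100) − h(+100)], in mC/m² for heights in nm.

I have no protein-on-protein steps where the distances would cancel. My cleanest option is thus atomic force microscopy in the same solution at about 100 pN.

Failing that, I need Poisson–Nernst–Planck standoffs, d(σ, V), computed for the actual pipette. I would match back-to-back approach curves on bare wafer at both biases to get σ_silica, add the contrast, and take t = h(V) − d(σ_protein, V) + d(σ_silica, V). That is only an estimate, as its support comes from lipids on mica. I will show both raw heights and wait for the force measurement before counting layers.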